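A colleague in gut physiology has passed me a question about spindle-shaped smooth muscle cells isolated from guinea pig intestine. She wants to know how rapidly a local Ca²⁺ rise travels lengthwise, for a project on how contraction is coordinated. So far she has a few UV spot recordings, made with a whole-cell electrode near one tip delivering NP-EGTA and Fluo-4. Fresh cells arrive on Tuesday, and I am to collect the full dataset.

She needs no currents, so I see little reason to keep the electrode. It removes native buffers and feeds in Ca²⁺-binding cage, probably soaking up signal near that tip. I would risk reporting sluggish, direction-dependent travel of my own making. Avoiding this matters more than controlling concentrations.

My starting recipe for intact cells is 20 µM NP-EGTA AM plus 20 µM Fluo-4 AM in DMEM with 250 µM sulfinpyrazone, for 40 minutes at 37°C, then three changes of L-15. It comes from young rodent hair cell explants, so adult muscle may need gentler treatment. I will check that the cells remain relaxed and healthy.

Imaging immediately at room temperature, I will give one tip a 5 µm flash of around 5 ms, going longer only if the other tip shows nothing. Regressing distance on the half-rise time of ΔF/F₀ gives the speed, which I will compare among similarly sized responses from one loading. Delayed distant peaks would suggest store release. I do not know how much patching matters in muscle, so I will keep her recordings separate for comparison.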